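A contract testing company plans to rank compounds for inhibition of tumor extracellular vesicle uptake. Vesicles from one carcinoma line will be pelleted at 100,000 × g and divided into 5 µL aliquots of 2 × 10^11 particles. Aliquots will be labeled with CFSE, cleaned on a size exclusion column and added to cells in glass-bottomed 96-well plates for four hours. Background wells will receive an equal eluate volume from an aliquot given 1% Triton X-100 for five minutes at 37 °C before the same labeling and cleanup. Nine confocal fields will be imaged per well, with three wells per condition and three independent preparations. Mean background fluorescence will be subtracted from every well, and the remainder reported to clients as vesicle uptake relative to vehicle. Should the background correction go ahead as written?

What must the background wells contain? They need everything that contributes fluorescence except intact vesicles, so I need the Triton to have destroyed nearly all of those.

Could free dye or detergent carryover spoil the control? Both are possible, but the column should retain most dye and small micelles. Is sampling the weakness? Three preparations with replicate wells are reasonable, although no replication removes a shared bias.

Isn't 1% Triton plenty? It usually is, but solubilization depends on the ratio of detergent to lipid, and these aliquots are very concentrated. If I assume 100 nm vesicles, each has 4π × 50² ≈ 31,000 nm² of surface. Two leaflets at 0.65 nm² per lipid give 62,000/0.65 ≈ 10^5 lipids. An aliquot then holds 2 × 10^11 × 10^5 = 2 × 10^16 lipids, or, dividing by 6 × 10^23, about 33 nmol. At roughly 10 µg/µL, 5 µL contains 50 µg of Triton, and 50 µg divided by 625 g/mol is 80 nmol.

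Is 80/33, about 2.4 detergent molecules per lipid, enough? It might be for fluid membranes, but it is marginal for membranes rich in cholesterol and sphingomyelin, especially in five minutes. Warmth helps, and some counted particles may not be vesicles, so I regard incomplete lysis as a risk rather than a certainty.

Would survivors matter? They could be labeled, elute with the vesicle fraction and enter cells, so real uptake would be subtracted. With vehicle at 100 and a compound at 60, a background of 10 gives 50/90, or 56% remaining uptake, whereas a background of 40 gives 20/60, or 33%. Rank order within a plate would survive, but clients would receive exaggerated inhibition.

So would I proceed as written? No, I would first dilute a control aliquot twentyfold at 1% final Triton and compare its cellular signal with the original control, matching particle input and column loading. I expect the better-lysed control to read lower, with moderate confidence, and would adopt it if it does.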